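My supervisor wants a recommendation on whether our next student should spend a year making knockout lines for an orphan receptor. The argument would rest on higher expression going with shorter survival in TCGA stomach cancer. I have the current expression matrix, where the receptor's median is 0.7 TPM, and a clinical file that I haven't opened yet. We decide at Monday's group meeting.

A year of work would hang on how a few reads rank these patients. Annotation and read assignment could matter as much as biology down there. Two accepted pipelines can correlate at just 0.4 or thereabouts, with only one suggesting a survival link. Trying another pseudocount would leave the ranks untouched, so I need a second quantification.

I'm recording STAR as primary now. Xena has that and legacy RSEM, both already on a log scale. I'll keep the patients whose primary tumors appear in both, then check Spearman, Pearson and how many people cross the median between sources. Since the units differ, I'll subtract each source's mean and divide by its SD within that shared set. Each score then enters the same Cox model, adjusted for age and stage.

Monday's slide will show the agreement and both per-SD hazard ratios with intervals. Similar direction and size would let me say the association is robust to the processing tested. Otherwise I'll keep the STAR estimate, flag it as processing-sensitive, and recommend checking another cohort before committing the student. A smaller p-value can't tell me which pipeline is right.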